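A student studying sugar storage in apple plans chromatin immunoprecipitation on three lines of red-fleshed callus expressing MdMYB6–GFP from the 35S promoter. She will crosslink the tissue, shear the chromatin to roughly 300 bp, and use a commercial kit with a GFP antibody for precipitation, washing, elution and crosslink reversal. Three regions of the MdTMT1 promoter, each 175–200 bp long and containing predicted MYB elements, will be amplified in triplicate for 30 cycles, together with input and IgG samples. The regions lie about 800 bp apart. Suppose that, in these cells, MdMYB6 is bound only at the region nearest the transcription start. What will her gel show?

I picture MdMYB6–GFP in a callus nucleus, hopping on and off DNA but dwelling at the proximal promoter site. As formaldehyde enters over several minutes, it traps some molecules there. From then on the contact is covalent, so grinding, waiting and washing should preserve the record of where the protein sat.

Could the tag or antibody bring down the other regions anyway? GFP has no appreciable sequence-specific affinity for DNA, and brief collisions crosslink much less efficiently than sustained binding. IgG reveals general sticking to antibody and beads, although GFP-only callus would test the tag more directly. Background would have to approach the recovery of an occupied site to erase the contrast, which I doubt after normal washing. Thirty cycles could reveal a trace of it, and could flatten differences between strong bands, so I would not read brightness as fold enrichment.

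Next I follow the bound DNA through shearing. A roughly 300 bp fragment can contain a whole 175–200 bp amplicon, but cannot reach a region 800 bp away. Only the uncommon long fragments could carry the neighbouring region along, giving at most a weak signal.

I expect all three lines to show a clear 175–200 bp band in the GFP precipitate for the region nearest the transcription start, with the two upstream regions blank or faint. Input should give bands for all three regions, and IgG should give little or nothing.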